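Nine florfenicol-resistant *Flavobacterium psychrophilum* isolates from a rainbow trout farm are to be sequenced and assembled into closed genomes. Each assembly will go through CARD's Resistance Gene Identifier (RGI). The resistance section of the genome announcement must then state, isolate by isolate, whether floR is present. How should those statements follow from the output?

The usual rule equates presence with a Perfect or Strict hit, which mistakes a score threshold for the boundary of a gene family.

Let S be an alignment's bitscore and C its gene's cutoff. Without nudging to Strict, an inexact match is Loose whenever S/C < 1. For floR, C = 750. In the 2023–2024 online RGI, a full-length, 99%-identical variant from this species has S/C ≈ 0.99. It therefore shares a category with roughly a hundred hits below 70% identity. Other releases may behave likewise.

Three steps follow.

1. A blank is informative only if the settings can detect the target. Run a known carrier of the variant with the usual settings, with `--include_loose`, and through ResFinder.
2. If only the usual run misses it, try sorting Loose hits by the quantities their label ignores. Start with identity ≥ 80% and 0.8 ≤ protein length/reference length ≤ 1.2, then confirm near-complete alignment and inspect S/C.
3. Cross-check all nine assemblies in ResFinder, which reports this variant as an imperfect match.

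Report floR as present wherever these checks support it, even when S < C.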